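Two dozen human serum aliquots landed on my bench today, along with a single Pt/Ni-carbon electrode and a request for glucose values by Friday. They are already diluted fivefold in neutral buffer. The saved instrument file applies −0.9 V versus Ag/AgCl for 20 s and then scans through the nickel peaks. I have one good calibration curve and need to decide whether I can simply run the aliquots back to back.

Run that way, the later aliquots would read low. Nickel does the oxidizing here and probably keeps hold of gluconate, while platinum mostly provides hydroxide. The −0.9 V pulse won't prevent the fading, and resting at 0 to +0.2 V would aggravate it.

I'll append 60 s at −0.2 V to every scan, unstirred, before swapping solutions or pulsing again. That setting is only a starting point, so I'll request spare electrodes and compare raw-current drift in my strongest standard with no hold and with holds near that potential.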